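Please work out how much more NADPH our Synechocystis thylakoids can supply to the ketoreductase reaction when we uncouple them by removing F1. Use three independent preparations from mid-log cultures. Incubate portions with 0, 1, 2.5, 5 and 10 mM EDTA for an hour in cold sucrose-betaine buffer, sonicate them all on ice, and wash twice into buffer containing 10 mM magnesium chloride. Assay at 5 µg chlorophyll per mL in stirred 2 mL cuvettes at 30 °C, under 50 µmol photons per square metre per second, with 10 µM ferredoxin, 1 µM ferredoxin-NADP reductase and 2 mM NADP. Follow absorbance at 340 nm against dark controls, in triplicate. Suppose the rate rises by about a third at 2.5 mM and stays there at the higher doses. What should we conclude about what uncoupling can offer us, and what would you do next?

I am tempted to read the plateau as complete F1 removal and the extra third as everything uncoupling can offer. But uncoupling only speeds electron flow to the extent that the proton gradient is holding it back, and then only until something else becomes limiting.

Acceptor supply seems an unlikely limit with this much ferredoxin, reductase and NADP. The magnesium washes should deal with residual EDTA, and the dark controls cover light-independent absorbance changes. Those washes also discard whatever else EDTA has loosened, so it is worth listing what could leave along with F1. In Synechocystis, the light-harvesting phycobilisomes are attached to the membrane surface, and those that survive isolation might well come off. Losing them would slow electron flow in light this dim. Samples matched for chlorophyll would give no warning, since these antennae have none. Increasing uncoupling could thus be masked by decreasing light capture as the dose rises.

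For that reason I would neither accept a third as the ceiling nor take 2.5 mM as complete uncoupling. I would record absorption spectra to see whether phycocyanin falls with dose, then restore purified phycobilisomes to both treated and control membranes and repeat the whole series at the working light. A larger gain after restoration would support antenna loss as the cause of the plateau. The restored rates, checked against restored control membranes uncoupled with FCCP, would set the dose and the NADPH supply we plan around.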